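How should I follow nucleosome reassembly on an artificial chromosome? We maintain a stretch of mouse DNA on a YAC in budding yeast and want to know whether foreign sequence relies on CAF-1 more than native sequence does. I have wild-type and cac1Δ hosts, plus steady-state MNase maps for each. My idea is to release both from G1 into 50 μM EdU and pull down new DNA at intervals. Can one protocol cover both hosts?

Yes, provided it uses density labelling. Wild type tolerates that much EdU, but cac1Δ can respond with checkpoint activation and badly impaired replication, confounding your comparison. That warning rests on a qualitative observation, so test your hosts with and without the analogue.

Make both hosts' DNA fully heavy using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Switch to light medium during alpha-factor arrest, release without EdU and fix at intervals. Band the purified MNase fragments in CsCl, then sequence the heavy-light (copied) and heavy-heavy (uncopied) fractions. Compare their nucleosome profiles separately for the YAC and native chromosomes.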